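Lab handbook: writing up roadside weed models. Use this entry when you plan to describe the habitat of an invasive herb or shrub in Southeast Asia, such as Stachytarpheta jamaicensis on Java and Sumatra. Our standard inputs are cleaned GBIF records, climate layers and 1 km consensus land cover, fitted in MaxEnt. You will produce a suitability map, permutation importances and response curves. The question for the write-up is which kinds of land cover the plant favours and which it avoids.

In these models, suitability mostly falls as influential class scores rise, across forest, herbaceous and cultivated classes, and many highly suitable sites lie where no class scores high. Both observations rest on viewing curves and maps, without a statistical test. Do not translate a falling curve directly into avoidance or edge preference.

1. Inspect the marginal response curves, starting with classes above 5% permutation importance. Note whether contrasting classes all decline, because one curve read alone hides that pattern. Shrub responses to mixed forest are an exception to it.

2. Exclude open water and map each pixel's maximum class score. Scores reflect agreement among source maps as well as cover, so one low score is ambiguous. The maximum shows whether any class scores high there.

3. Set this map beside predicted suitability and look for suitable sites with low maxima. This is the step that matters most, and it needs no new data. Judge by eye, as there is no fixed cutoff.

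4. If suitable sites concentrate there, infer no habitat preference from the curves alone. Do not declare classification error either, because both maps come from the same layers. The model may be tracking classification uncertainty, or the weed may grow, or be collected, mainly in disturbed mosaics where maps also disagree. The screen is useful either way.

5. If you must decide whether to keep the layers, view a sample of low-maximum presence sites in finer imagery, since dropping land cover blindly could lose real habitat signal. Real mosaics fit either preference or collection bias. Uniform cover points to classification problems, for which the first thing to try is substituting quantitative measures of vegetation structure or function.

Include the paired maps in every write-up. Expect many suitable sites at low maxima, and where they concentrate there, write: "Predicted suitability is high where land cover is uncertain or mixed."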